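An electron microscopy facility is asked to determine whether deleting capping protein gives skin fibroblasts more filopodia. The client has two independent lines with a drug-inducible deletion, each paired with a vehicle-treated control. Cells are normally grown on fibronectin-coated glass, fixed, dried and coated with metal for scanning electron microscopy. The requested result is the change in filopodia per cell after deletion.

Begin with what a micrograph records. A filopodium appears only if the living cell managed to push it out while attached to its support. The mean count is therefore N(g, s), a function of both genotype g and surface s.

Removing capping protein leaves actin filaments free to elongate, which can favor filopodia. On fibronectin, it can also give fibroblasts more stress fibers and larger, more numerous adhesions. Strong adhesion may oppose protrusion by raising membrane tension, although that mechanism is unconfirmed.

As simple bookkeeping, let P be the gain in filopodia when adhesion is minimal, and M(s) the portion suppressed on a given surface. The observed change is:

Δ(s) = N(deleted, s) − N(control, s) = P − M(s).

A value near zero on fibronectin could mean either that P is zero or that M cancels it. Better resolution cannot separate these cases, because suppressed filopodia are not there to be seen. Changing the surface can, since:

Δ(weak) − Δ(fibronectin) = M(fibronectin) − M(weak).

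The procedure follows from this.

1. Prepare bare glass and poly-L-lysine as weakly adhesive supports, and fibronectin at 20 µg/mL for one hour as the strong one.
2. Seed deleted and control cells of both lines sparsely on each, since every Δ needs its own baseline.
3. Match serum throughout, and use a pilot to find the earliest time when all groups have attached and control spreading has plateaued. Accumulating matrix can make glass more adhesive.
4. Fix and process gently to retain loosely held cells.
5. Measure number and edge-to-tip length, calculate each Δ, and compare across supports.
6. Stain companion samples for actin and vinculin, and film others, because a still micrograph cannot reliably distinguish filopodia from retraction fibers.

Report each Δ with its surface. The size of any gain must be measured, as no dependable expected value exists.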